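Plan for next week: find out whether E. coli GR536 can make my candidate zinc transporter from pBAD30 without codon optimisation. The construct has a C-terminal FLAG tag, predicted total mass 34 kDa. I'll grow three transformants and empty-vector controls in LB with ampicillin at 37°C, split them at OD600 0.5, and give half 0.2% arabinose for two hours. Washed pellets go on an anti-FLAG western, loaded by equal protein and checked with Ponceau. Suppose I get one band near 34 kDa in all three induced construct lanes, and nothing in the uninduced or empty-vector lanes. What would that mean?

The natural interpretation would be that the cells made my tagged protein, so I should see whether anything else could produce that pattern. Arabinose does more than switch on my insert, since it can also induce host proteins and serve as food, and one of those proteins might cross-react with the antibody. But I am splitting the empty-vector cultures too. They get the same sugar, ampicillin and two hours of growth, and their lanes would be blank. The band would need both the insert and the inducer.

One difference remains, which is that only the induced construct cultures carry the burden of making a membrane protein. Could I be seeing a stress protein? It would have to bind anti-FLAG, be undetectable in every control and happen to run at my predicted mass. That is too much coincidence to chase. Slower growth in those cultures would not explain it either, because I am loading equal protein, and Ponceau would expose an empty lane or failed transfer.

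Might poor codons leave me with an incomplete product? The tag is at the C-terminus, so ribosomes must reach the end in frame to give a signal, and a start far inside the gene would give a smaller band. Transporters often migrate somewhat oddly in SDS gels, which makes the mass approximate, but a single tagged species near 34 kDa in three transformants fits full-length protein well. Untagged fragments could go unseen without changing the fact that complete chains were made.

Whole pellets cannot tell me whether the protein is folded in the inner membrane or moves zinc. Nor would the band show that the yield is the best possible. Those are later questions, however, and next week's asks only whether this strain can make it from the existing sequence.

I would take that result, with high confidence, to mean that GR536 produces my full-length tagged candidate from pBAD30 under these conditions without codon optimisation. I'll run the experiment as written.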